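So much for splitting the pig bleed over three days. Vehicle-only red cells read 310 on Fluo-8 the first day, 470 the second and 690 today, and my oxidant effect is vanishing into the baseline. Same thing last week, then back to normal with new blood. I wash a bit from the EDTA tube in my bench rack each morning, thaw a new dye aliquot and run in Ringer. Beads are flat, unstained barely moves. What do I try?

Your blood is most likely running out of energy in the bench rack. As ATP falls, the calcium pump fails to keep up, and cells gain calcium once they are back in Ringer. Adult pig red cells are especially vulnerable because they barely take up glucose and rely on other fuels, notably inosine. Flat beads, steady unstained cells, fresh dye and recovery with new blood all point to storage.

1. For the next experiment, run every oxidant condition with its own vehicle on the day of the bleed. That is the surest fix.

2. To stretch a bleed, wash it on arrival, remove the buffy coat and store daily aliquots at 4°C, at about 10 to 20% hematocrit in sterile, buffered, calcium-free saline with 5 mM inosine and 1 to 2 mM phosphate. Put inosine in the loading buffer and Ringer too, since glucose alone will do little. Recheck your oxidant dose, because fed cells may resist it better.

3. Refrigerate any whole blood promptly, since cells can become leaky to calcium in warm heparin as well as EDTA. Citrate-phosphate-dextrose-adenine (CPDA) at 4°C can hold the baseline of human cells for about three days, but this varies between labs and its glucose may do little for pig cells, so test it first.

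To tell these apart, split the next bleed into EDTA on the bench, EDTA, heparin and CPDA in the fridge, and washed cells in the fridge with inosine. Read vehicle, oxidant and an ionophore control daily, after the same 30 minutes of rewarming at 37°C, checking that any overshoot from restoring calcium has settled. If cold or inosine flattens the baseline, it was probably metabolic rundown, and if cold heparin or CPDA beats cold EDTA, the tube contributes. You could also give today's cells inosine for one to two hours at 37°C before loading. A fall supports depletion, although no change could just mean they are past rescue.

Accept only storage times that preserve both the baseline and the oxidant response, and otherwise arrange smaller, more frequent bleeds. Keep your existing first-day data, but don't rescue the later days by normalizing to vehicle, as those cells were already stressed.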